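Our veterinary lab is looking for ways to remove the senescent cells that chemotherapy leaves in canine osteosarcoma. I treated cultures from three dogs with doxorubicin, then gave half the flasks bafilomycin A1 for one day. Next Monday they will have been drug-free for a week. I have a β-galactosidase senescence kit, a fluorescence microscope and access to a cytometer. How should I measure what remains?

Keep the kit out of your definition of senescence. Bafilomycin can suppress its lysosomal signal for at least a week, making surviving cells seem eliminated. Add EdU on Sunday for 24 hours, then count EdU-negative cells whose size and p21 exceed the 95th percentile of each dog's untreated culture. Support this with propidium iodide measurement of cells above 4C, reporting percentages and totals per flask. I am extrapolating from limited evidence in colon cancer cells, so confirm that the imaging count and the kit roughly agree in flasks given only doxorubicin.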